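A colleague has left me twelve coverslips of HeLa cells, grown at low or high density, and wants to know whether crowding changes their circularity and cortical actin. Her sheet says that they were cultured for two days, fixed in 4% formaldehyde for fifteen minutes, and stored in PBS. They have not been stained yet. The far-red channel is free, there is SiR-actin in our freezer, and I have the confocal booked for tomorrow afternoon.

Could the stain alter the shapes she wants measured? That is a concern in living HeLa cells, where SiR-actin stabilises filaments and can cause blebs and aggregates over several hours, or blebs much sooner with verapamil. For a live recording I would choose the weaker-binding SiR-XActin.

These cells were fixed before meeting any probe, however. They can no longer bleb or reorganise their actin, so the SiR-actin in the freezer is the right choice. Its tight binding helps here because the signal survives washing, and in fixed cells it is also the brighter of the two probes.

I will stain all twelve coverslips together with 500 nM SiR-actin, wash them and image them with identical settings. There is no active efflux to block, so I do not need verapamil. I will trace the outlines, calculate circularity as 4π × area / perimeter², and measure background-subtracted intensity in a band of constant width along each edge. Then I will summarise each coverslip and compare the two densities.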